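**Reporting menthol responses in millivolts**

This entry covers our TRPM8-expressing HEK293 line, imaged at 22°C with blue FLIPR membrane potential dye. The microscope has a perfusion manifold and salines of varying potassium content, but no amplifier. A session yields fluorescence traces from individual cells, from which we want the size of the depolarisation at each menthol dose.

1. Measure baseline F0 in 5 mM K⁺. Subtract background throughout, because it flattens fluorescence ratios.
2. Perfuse 20, 40, 80 and 120 mM K⁺ in place of Na⁺, holding dye and quencher constant. Wait about 30 seconds for each plateau, F, because the dye settles slowly.
3. Fit ln(F/F0) = a − z × ln(K/5) and confirm linearity. The intercept absorbs departures from Nernst behaviour below 10 mM. Avoid Goldman-Hodgkin-Katz fits with borrowed permeabilities, which can halve your answers while looking excellent.
4. Compare each preparation's apparent charge, z, with −0.7. This step matters most, because agreement with voltage clamp to about 10% requires a K⁺-dominated potential, which HEK cultures sometimes lack.
5. If |z| is well below 0.6, stop and arrange perforated-patch clamp with simultaneous imaging. Steps that depolarise less than predicted can inflate results at least twofold.
6. If |z| reaches 1, recheck the assigned voltages, since a compressed axis understates responses. Support for these thresholds is sparse, so settle doubts electrically.
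7. Once the calibration passes, report menthol responses as ΔV = (25.4 mV/|z|) × ln(F/F0). Label them as changes, because absolute potential remains unknown.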